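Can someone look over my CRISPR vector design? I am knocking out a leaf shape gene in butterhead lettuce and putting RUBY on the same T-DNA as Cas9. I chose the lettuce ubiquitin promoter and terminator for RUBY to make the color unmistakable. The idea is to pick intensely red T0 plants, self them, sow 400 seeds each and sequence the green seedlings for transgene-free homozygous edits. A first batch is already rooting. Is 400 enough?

It would be plenty, but you are unlikely to harvest it. That cassette can leave intensely red lettuce thriving yet apparently male sterile, with roughly 0–50 selfed seeds each. With one insertion, a quarter lack the T-DNA, leaving about a dozen candidates at best.

Since RUBY is just your marker, change its cassette to the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. The resulting pink plants generally self successfully. This is no argument against using lettuce ubiquitin to drive Cas9.

For the batch already rooting, make successive wild-type sowings and transfer their pollen to the red plants' stigmas from the first day of bloom, however yellow their own pollen looks. Mark those heads and harvest after two weeks. Expect tens of seeds, half of them transgene-free for one insertion. Each receives an unedited allele from the donor, so homozygous edits will take another round of selfing. Confirm T-DNA loss by PCR, because silenced carriers can be green.

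Experience across cultivars is slim, so count filled seed with either vector.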